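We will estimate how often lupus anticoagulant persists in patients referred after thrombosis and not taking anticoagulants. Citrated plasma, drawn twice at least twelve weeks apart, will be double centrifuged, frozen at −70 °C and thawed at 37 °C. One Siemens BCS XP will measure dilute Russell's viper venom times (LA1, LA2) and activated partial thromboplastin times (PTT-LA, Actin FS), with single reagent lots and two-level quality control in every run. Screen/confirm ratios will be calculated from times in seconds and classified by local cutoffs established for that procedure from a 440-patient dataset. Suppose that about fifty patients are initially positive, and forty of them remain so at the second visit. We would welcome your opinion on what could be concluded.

We have forty of fifty, or 80%, so let's see what could move that. Our ratios aren't normalized to pooled normal plasma, so run-to-run drift could push samples across the cutoff. With one analyser, single lots and quality control in every run, we'd expect roughly 2–4% variation, and drift shared by screen and confirm partly cancels. Clear positives typically sit tens of percent above normal, so only borderline samples are exposed. Normalization mainly corrects lot and instrument differences, adds its own measurement error, and isn't needed to match cutoffs established for these same raw ratios. We might reclassify two or three patients, or about five percentage points, against sampling uncertainty of roughly eleven points either way.

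Could platelet phospholipid released by freezing neutralize weak antibodies? Double centrifugation should leave too few platelets to matter, and both visits get the same handling.

We can conclude that lupus anticoagulant persists for at least twelve weeks in about 80% of initially positive patients in this referred, non-anticoagulated population, with a 95% interval of roughly 67–89%. Those forty meet the laboratory persistence criterion for antiphospholipid syndrome. The other ten probably include both transient and borderline positives.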